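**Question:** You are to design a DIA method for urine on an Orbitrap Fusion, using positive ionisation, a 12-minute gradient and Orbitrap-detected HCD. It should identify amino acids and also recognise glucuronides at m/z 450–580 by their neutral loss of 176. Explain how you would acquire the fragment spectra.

**Model answer:** The two aims pull the recording window in opposite directions. Since an instrument works efficiently over a limited span, covering one aim can silently compromise the other.

Amino acids favour a low start, but the glucuronides are recognised by products at about 274–404. On a Fusion, detection can fall off above approximately five times the first mass, probably because the full range isn't transmitted well. Starting at 50, although satisfactory on a Q Exactive, leaves all those products beyond 250, so glucuronides could be undercounted.

I would start near 85, extending useful coverage to around 425, and validate an extra scan from 50 for precursors below 250. As the effect isn't seen in every laboratory, I would also run glucuronide standards from 50, 70, 85 and 100 with identical energy and ion filling, choosing the lowest start that maintains the products' absolute intensities.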